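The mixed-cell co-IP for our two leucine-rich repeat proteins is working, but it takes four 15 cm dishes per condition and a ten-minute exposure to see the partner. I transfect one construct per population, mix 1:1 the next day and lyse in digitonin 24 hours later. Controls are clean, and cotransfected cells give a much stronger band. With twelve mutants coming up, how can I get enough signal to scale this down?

Your limit is probably the number of contacts between the two expressing populations, which would fit the stronger cotransfected band, although that can also reflect binding within one cell. With 40% transfection and a 1:1 mix, only about 8% of contacts pair the two proteins.

I would make a stable, sorted or selected pool of the unchanged partner, then mix it about 2:1 with cells transiently expressing each mutant. Pull on the mutant, so most bait cells touch a partner. Dissociate gently with EDTA to spare the ectodomains, mix thoroughly, and plate densely enough to be confluent within hours.

Next, try 0.5 to 1 mM DTSSP in PBS for 30 minutes before lysis, quenching with 20 mM Tris. This preserves surface complexes that otherwise dissociate during washing. Lyse in a small volume, capture for one to two hours, elute in 20 µl of reducing buffer and load it all. A high-sensitivity ECL substrate should help further.

Pilot wild type in one 10 cm dish, with and without crosslinker, repeating the mix-after-lysis control. Check each mutant's surface expression, since poor trafficking mimics lost binding.

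If the proteins naturally share a cell, add a pilot dish whose bait cells also express a differently tagged partner, and blot for the neighbours' tag. Partner in the bait's own membrane can help it capture a neighbour's copy. Your pair may gain nothing, and mutant effects could then reflect binding on either side.

If signal remains marginal, screen all twelve by flow cytometry with the partner's ectodomain-Fc, then confirm the informative few at your present scale.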